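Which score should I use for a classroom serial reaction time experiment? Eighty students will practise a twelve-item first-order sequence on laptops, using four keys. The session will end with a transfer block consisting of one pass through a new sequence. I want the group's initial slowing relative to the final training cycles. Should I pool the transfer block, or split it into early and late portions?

Best answer: Pool it. Combining trials is risky when an effect occupies only some of them, because the others draw the summary towards zero. In a long transfer block, people begin adapting within two or three repetitions, so later cycles probably hide part of the initial cost.

That requires later cycles, and you have none. Your entire block is the first encounter with the new order. Nor is there a return block whose readjustment could raise the baseline. Splitting would just leave fewer trials in each estimate.

Take each student's median correct reaction time for the transfer block and subtract their median for the final training cycles. Then report the group's average difference with its confidence interval.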